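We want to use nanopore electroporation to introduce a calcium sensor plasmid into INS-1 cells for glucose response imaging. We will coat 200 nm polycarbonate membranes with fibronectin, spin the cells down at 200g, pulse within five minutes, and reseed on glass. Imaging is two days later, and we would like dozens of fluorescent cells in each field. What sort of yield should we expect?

Look at how long your cells have between touching the membrane and receiving the pulse. A coating that supports attachment over hours need not provide a grip within minutes, and pressing cells onto it does not guarantee one. Where delivery relies on a snug fit around tiny openings, slow attachment probably leaves that fit leaky just when it is needed.

Your fibronectin has a good reputation from work in which cells are cultured on the membrane, but yours will get five minutes. I would expect only scattered fluorescent cells, well short of what you want. Two days later, that could easily look like a dim sensor or a weak promoter, and you might replace the wrong thing.

Even with centrifugation, the choice of surface can decide whether this method works. INS-1 cells take up very little plasmid on bare or PVP-coated polycarbonate, and fibronectin does not appear to rescue it, although the evidence for that is thin. Alumina gives dramatically better delivery, probably because the cells adhere and seal sooner.

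Have about 12 nm deposited by atomic layer deposition at 90 °C. Before booking the microscope, pulse labelled plasmid into cells on alumina and on your fibronectin membranes, both at your five-minute delay, and measure uptake immediately. Reseed a known number from each, and count fluorescent cells at 48 hours to learn what yield you can plan on.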